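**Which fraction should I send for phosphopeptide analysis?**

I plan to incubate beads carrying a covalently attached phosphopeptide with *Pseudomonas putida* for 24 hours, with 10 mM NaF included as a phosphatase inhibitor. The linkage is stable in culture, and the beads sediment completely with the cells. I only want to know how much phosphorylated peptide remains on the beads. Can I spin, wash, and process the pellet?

You can. Discarding medium causes trouble with a soluble product such as 5′-FDRP, which is found largely in the supernatant of engineered *P. putida* after a day or two with fluoride. Your analyte is tethered to beads that all reach the bottom of the tube, so the condition of the bacterial membranes has no bearing on where it ends up.

Centrifuge, wash without aspirating any beads, and compare with an equal portion of unincubated beads processed identically. Send the pellet preparation for analysis and discard the liquid.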